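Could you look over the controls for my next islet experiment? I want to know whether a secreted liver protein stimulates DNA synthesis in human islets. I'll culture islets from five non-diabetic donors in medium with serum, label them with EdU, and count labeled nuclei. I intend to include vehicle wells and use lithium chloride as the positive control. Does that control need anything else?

Most people would start with lithium alone, and that is the right choice here. Cultured human islets can need a sensitizer when the control is IGF-1 and the readout is phospho-Akt. In serum at 90 minutes, IGF-1 can leave that signal unchanged, while adding MSDC-0160 with it produces a rise. Labs differ on this, so anyone using that readout should check it in their own islets.

Your readout is DNA synthesis, and lithium inhibits GSK-3 directly and works alone. Adding MSDC-0160 would spoil your control, because it blocks the rise in DNA synthesis that lithium produces. IGF-1 plus MSDC-0160 is no substitute either, as that combination doesn't raise DNA synthesis.

Divide each donor's islets among vehicle, lithium and your protein, keeping the medium and labeling period identical. Score the EdU-positive fraction blind, counting plenty of nuclei because few adult islet cells divide. Co-stain for insulin if you want conclusions about beta cells, and compare treatments within each donor. Keep lithium alone as your positive control and proceed.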